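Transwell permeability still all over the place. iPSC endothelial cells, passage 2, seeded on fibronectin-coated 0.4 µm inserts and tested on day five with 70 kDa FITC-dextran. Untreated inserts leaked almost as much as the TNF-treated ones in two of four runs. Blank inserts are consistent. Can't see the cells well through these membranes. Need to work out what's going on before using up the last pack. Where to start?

Start by finding out whether the untreated monolayers are intact on day five. Patchy coverage is the best bet, and consistent blanks make the inserts and plate reader unlikely culprits.

1. Stain any inserts left from those runs, or spare two new ones. Fix in 4% PFA for 10 minutes, stain for VE-cadherin with phalloidin and DAPI, then cut out the membranes and mount them cells towards the coverslip. Fluorescence works even when phase doesn't.

2. Read the pattern. Widespread gaps suggest poor attachment or too few cells, so coat with about 50 µg/mL fibronectin and seed 100,000 to 150,000 viable cells per cm². Scrapes or a bare centre suggest pipetting damage, so stop using vacuum and leave some medium behind at changes. Peeling sheets suggest day five is too late, so try day three. Elongated patches without VE-cadherin mean contaminating or drifting cells, which calls for CD144 reselection or an earlier passage.

3. Compare records for the good and bad runs. Whole runs failing points towards the differentiation batch, viability or medium, while scattered failures point towards handling. Check for serum starvation or fresh VEGF just before the assay, as either can loosen the barrier.

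4. Pilot two densities in duplicate before committing the pack. Seed ordinary coated wells alongside at matching densities so there's something to watch. If a TEER meter is available, read daily and assay at the plateau. These cells often give only tens of Ω·cm² above blank, so keep temperature and electrode position constant.

5. Keep fluid levels matched during the assay, typically 100 µL above and 600 µL below for 6.5 mm inserts, because a pressure difference drives dextran through.

For the real run, do a 30-minute dextran baseline on every insert before TNF. Exclude leaky ones using a cutoff set from the pilot, wash, and compare each remaining insert with its own baseline. If intact-looking layers still leak, run HUVECs alongside to separate a cell problem from a method problem.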